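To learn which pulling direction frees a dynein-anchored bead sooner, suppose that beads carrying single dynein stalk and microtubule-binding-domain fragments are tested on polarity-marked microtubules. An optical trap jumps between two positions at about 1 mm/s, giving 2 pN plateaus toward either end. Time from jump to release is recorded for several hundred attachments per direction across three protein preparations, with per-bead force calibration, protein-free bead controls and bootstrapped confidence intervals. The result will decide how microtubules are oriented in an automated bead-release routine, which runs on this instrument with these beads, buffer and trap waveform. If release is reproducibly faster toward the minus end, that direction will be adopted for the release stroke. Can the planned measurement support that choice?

The measured quantity is the time from a trap jump until the bead comes free. It includes the effects of the jump, the following 2 pN plateau and the geometry of the bead's linkage. The decision requires knowing which direction makes this time shorter in the automated routine.

The first concern is the jump. A bead 1 µm across, for example, would experience about 9 pN of drag if it moved through water at 1 mm/s. The bead will therefore tend to lag the trap, and the bond is loaded rapidly in a way that the plateau force does not describe. Some releases could reflect this loading phase, which would matter if the aim were an intrinsic unbinding rate at a constant 2 pN. However, the routine uses the same instrument, beads, buffer and waveform, so any such effect will also operate in use and belongs in the comparison.

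The same reasoning applies to bead rotation, stalk angle and the vertical component of force. Each might contribute to a directional difference, but each carries over to the release stroke. Releases too fast to resolve could hide a difference, although that would tend to produce a tie, and the rule acts only on a reproducible advantage.

A false advantage would require something that tracks direction in the test but not in the routine. Nonspecific sticking is addressed by the protein-free beads, unequal loading by per-bead calibration, and a peculiar protein batch by the three preparations. Occasional errors in polarity marking would mix the two groups and shrink a difference without reversing it. As for chance, roughly exponential lifetimes with 300 attachments per direction give a standard error near 6% on each mean, and the confidence intervals and agreement among preparations will show whether the difference exceeds the noise.

The experiment thus measures the performance of interest under the conditions of use, and it can support the choice. The measurement should proceed as planned, with the minus-end stroke adopted if it reproducibly releases beads sooner.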